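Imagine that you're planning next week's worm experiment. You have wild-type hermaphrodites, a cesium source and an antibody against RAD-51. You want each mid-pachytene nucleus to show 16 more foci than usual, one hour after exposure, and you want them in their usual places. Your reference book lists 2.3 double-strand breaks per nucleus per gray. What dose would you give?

If you said seven grays, you assumed that every predicted break gives a visible spot. Between 10 and 30 grays, these nuclei actually gain about 0.7 foci per gray, so 16 extra takes about 23 grays. Not every lab finds the same slope, so check yours. Give zero, 10 and 30 grays, stain the samples together, and count about six gonads from each. Stop at 30, because beyond that the foci increasingly lose their preference for chromosome arms. Then divide 16 by the slope you measured, and start with that dose.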